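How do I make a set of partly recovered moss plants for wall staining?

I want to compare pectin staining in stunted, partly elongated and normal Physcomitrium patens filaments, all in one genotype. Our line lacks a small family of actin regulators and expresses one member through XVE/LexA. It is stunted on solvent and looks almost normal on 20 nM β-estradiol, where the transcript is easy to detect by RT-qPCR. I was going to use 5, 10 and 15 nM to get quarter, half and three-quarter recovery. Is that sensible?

Those three plates may all look like your 20 nM plate. Recovery need not be proportional to inducer, and in moss the entire progression can fit below 1 nM, with a twofold change moving plants into another state. Find your intermediates before doing any staining.

First, pour 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM plates, and one at 1 µM, all with equal solvent. Sampling tightly below 1 nM is the most important change. The evidence for this exact window is narrow, so shift it in twofold steps if your line responds elsewhere.

Next, prepare protoplasts, preculturing on estradiol if the mutant requires it. Let them regenerate for two days and move them onto the series. Check that untreated colonies become fully mutant again and that the doses leave wild type unchanged.

After five days, score cell shape, subapical cell length and the frequency of caulonemata. If you also want shoots, continue at the same doses without ammonium and inspect at four weeks, ideally in liquid as well.

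Then look at the 1 µM plate before accepting "almost normal" as the ceiling. Some lines need that much for maximal induction. If it gives more transcript or better rescue than 5 nM, run another titration between 1 nM and 1 µM.

Choose your staining conditions by the phenotypes they produce, and label them by dose and appearance. At the bottom of the range, RT-qPCR may fail to distinguish plants that are plainly different, so labels such as "quarter activity" would be unjustified.

Where transcripts are measurable, divide transgene abundance by the wild-type sum for the whole family. Expression may level off below that sum even with good growth. It can also overshoot and impair growth, so measure it before giving a stunted culture more inducer.

Finally, compare your chosen states with partial knockouts, if available, to check that they resemble reduced gene function.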